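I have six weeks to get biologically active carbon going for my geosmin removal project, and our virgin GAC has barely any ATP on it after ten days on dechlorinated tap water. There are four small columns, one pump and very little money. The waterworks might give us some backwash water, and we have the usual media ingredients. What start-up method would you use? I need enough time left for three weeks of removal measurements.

I'd seed with backwash water and recirculate with a little food, since tap water supplies few cells and fresh GAC strips out their substrate.

1. Ask for unchlorinated biofilter backwash, plus some used media. Mature GAC would be best, as you could pack it directly.
2. Otherwise, shake each dry gram of GAC in 50 mL of sterile 0.48 g/L sucrose for 24 hours, then rinse. Sucrose stays adsorbed as food, while your feed replenishes nitrogen and phosphorus. The boost may fade after about eight days and needn't favour geosmin degraders.
3. Recirculate settled backwash for three days, using an aerated reservoir at room temperature.
4. Feed dechlorinated water with 1 to 2 mg C/L acetate, plus ammonium and phosphate at C:N:P of 100:10:1 (counting the sucrose), renewed daily.
5. From day 10, run once-through with geosmin at 100 ng/L and 15 minutes' contact time, tapering the acetate.
6. Check ATP weekly, aiming for roughly 100 ng/g or more by day 21.

River water is your fallback inoculum. Keep one column unloaded, unseeded and unfed, because adsorption alone will remove most of the geosmin.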